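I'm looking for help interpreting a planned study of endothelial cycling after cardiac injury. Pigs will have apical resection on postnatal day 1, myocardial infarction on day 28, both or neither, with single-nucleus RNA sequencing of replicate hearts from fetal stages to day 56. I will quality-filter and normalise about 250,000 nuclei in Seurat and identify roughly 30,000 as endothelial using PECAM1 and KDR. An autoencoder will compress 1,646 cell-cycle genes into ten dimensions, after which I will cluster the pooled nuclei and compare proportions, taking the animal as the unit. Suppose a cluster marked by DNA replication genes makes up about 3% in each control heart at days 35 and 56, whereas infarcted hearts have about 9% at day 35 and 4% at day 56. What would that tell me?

If this rise turned out to be misleading despite agreement between animals, I would first suspect the identity of the nuclei. Infarcts contain proliferating fibroblasts and macrophages, which could enter the endothelial set through doublets or ambient PECAM1 and KDR RNA. But they would have to supply about six extra nuclei in every hundred. If roughly 5–10% of endothelial calls were doublets, and 10% of their partners were replicating, that would add at most about one point. Ambient RNA is also unlikely to give so many nuclei a convincing endothelial profile, and PTPRC and COL1A1 in the existing data would expose either problem.

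Next I wonder whether the embedding could manufacture the result. Clustering on cell-cycle genes draws a somewhat arbitrary boundary through a continuous process, so the absolute percentages depend on that boundary. However, the nuclei are pooled and the same boundary applies to every heart. Coordinated replication gene expression is a strong signal, and I see no reason for the method to triple it in one group. Age-matched controls, steady at 3%, also account for normal growth.

Finally, a proportion could rise because resting endothelium was lost. That alone would require losing about 70% of the resting cells while sparing all the cycling ones, which is implausibly selective. New vessel growth a week after infarction explains the pattern much more naturally.

I would conclude that infarction produces a transient, roughly threefold increase in the share of endothelial nuclei running an S-phase programme in the sampled tissue at one week, returning close to control levels by four weeks. That fits a burst of endothelial proliferation during repair. It doesn't locate the exact peak or count completed divisions, and any effect of earlier resection would come from comparing doubly injured with infarction-only hearts.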